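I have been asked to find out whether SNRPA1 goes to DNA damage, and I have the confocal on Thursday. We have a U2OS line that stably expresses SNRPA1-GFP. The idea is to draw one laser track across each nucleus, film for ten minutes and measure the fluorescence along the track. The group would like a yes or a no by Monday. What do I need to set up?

A quick run on untreated dishes would have me saying no about a protein that can accumulate. Stable SNRPA1-GFP gives little or no stripe in U2OS, but it is recruited once transcription or splicing is inhibited.

So I need three sets of dishes: vehicle, 50 μM DRB to block transcription, and 100 nM spliceostatin A to block splicing. I'll stagger the additions so that each gets a full hour and not much more, since prolonged DRB lowers RAD51. GFP-only cells get the same treatments, and the laser settings stay fixed all day.

I'll note each nucleus's starting brightness and film immediately after the cut. After subtracting background, I'll calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. A rise above one counts if it exceeds the noise in undamaged regions. Should nothing appear, I'll express the fusion transiently at two to four times the stable level, which gives a stripe without drugs.

Neither route tells me that endogenous SNRPA1 normally accumulates. If only the drug dishes show stripes, Monday's slide will say that SNRPA1-GFP recruitment in our line is inhibitor-dependent.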